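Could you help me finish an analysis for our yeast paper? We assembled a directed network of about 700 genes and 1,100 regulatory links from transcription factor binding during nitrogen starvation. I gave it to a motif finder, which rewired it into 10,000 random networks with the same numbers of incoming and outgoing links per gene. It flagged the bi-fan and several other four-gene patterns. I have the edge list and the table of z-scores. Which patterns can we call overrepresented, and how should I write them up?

Before writing, find out whether that table survives a rerun. Rewiring usually makes each random network by switching edges in the previous one, so even 10,000 can be close relatives. Their spread then tends to be too narrow, which inflates significance, and another run may give p-values that differ by orders of magnitude.

1. Check what the program tests. Many use concentration, a pattern's count divided by the count of all connected subgraphs of that size. Rewiring changes that denominator, so count and concentration can give opposite verdicts. Choose your primary statistic before rerunning, and compute both.

2. Run at least four chains with different seeds, saving the counts from every network. Compare histograms, means, standard deviations and verdicts. This comparison matters most.

3. Estimate each chain's effective sample size as N/(1 + 2Σρ), where N is the number of networks and ρ is the autocorrelation at each lag. A trapped chain can still look healthy alone.

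4. If chains disagree, increase the switches before and between samples. Alternatively, pair edge stubs at random and discard every invalid network entirely, though that will probably be too slow here. Report persistent disagreement as unresolved significance.

5. Calculate p = (b + 1)/(N + 1), where b networks match or exceed your observation. Counts can be skewed or multimodal, so avoid converting z-scores. You cannot resolve values below about one over the effective sample size.

6. Apply Bonferroni by multiplying each p-value by the number of patterns tested. Correlate their counts across random networks, since the bi-fan and its relatives may be one finding.

7. Report the statistic, sampler settings, fold enrichment, empirical p-value and range across runs. Describe concentration results as a larger share of subgraphs.

How often these failures occur is unknown, and agreement does not prove uniform sampling. While you have only one run, call your patterns candidate motifs.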